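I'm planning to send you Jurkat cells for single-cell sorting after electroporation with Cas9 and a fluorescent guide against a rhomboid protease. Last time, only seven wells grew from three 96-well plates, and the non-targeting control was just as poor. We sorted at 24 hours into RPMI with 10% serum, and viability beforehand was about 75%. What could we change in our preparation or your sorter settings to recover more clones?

With the control equally poor, my best bet is that freshly electroporated cells are struggling alone in plain medium. I'd make these changes, in order:

1. Sort into 150 to 200 µl of RPMI containing 20% serum and 50% filtered conditioned medium from log-phase Jurkats. Use warm round-bottom plates, with PBS in the outer wells.
2. Let the cells recover. The guide's fluorescence fades quickly, so we should bulk-sort positives at 24 hours and clone four to seven days later, once viability exceeds 90%.
3. Bring them filtered, at about one million per ml, with a viability dye compatible with your guide, since dying cells can look brightly positive.
4. We'll use a 100 µm nozzle at about 20 psi, a low event rate and single-cell mode, and check that drops land centrally.

Bring untreated cells too, so we can sort one plate while you seed another by limiting dilution at 0.5 cells per well, where about 40% growth is the ceiling. If only dilution works, suspect the sorter. If both fail, suspect the medium or mycoplasma, and if both work but your edited cells fail, soften the electroporation.

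Plan on five plates per guide and allow three weeks before scoring. Freeze the spare enriched pool and check its editing, so you can fall back on dilution cloning without starting over.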